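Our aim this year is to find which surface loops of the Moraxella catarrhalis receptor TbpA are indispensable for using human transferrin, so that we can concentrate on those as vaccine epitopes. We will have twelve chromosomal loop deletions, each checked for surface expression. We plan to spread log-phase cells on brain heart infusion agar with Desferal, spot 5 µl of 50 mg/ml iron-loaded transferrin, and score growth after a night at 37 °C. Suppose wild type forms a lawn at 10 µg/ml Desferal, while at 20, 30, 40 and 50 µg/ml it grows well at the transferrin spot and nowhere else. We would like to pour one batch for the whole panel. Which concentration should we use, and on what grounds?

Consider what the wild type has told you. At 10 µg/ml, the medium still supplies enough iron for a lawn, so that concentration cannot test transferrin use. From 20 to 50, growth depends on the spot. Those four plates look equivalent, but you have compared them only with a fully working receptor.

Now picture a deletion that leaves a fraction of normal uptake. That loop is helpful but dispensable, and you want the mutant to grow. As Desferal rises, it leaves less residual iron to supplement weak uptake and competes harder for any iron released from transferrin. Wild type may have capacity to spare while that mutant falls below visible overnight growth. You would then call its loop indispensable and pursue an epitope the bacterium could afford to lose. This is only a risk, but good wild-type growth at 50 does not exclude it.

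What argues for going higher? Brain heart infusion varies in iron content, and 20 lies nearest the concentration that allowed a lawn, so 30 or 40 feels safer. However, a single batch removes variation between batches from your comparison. But would too little chelator always be visible? Bare agar shows only that the medium cannot feed the cells. The spot adds a concentrated supply of iron, and any that comes loose from the protein might reach them through other transporters. That growth would appear exactly where you score, and wild type would look the same either way.

At 20 µg/ml, the medium's own iron may already occupy most of the Desferal, leaving little to intercept such leakage. The risk is that a dead receptor still gives a healthy patch, so that every loop looks dispensable. That would defeat the whole screen, whereas somewhat excessive stringency would only add a few weakened mutants to your shortlist. Since wild type grows well up to 50, you have room to move away from the edge.

Your titration cannot reveal whether this leakage supports growth, or at what concentration it stops. Only a strain without the receptor can show that.

Pour the batch at 40 µg/ml, on the grounds that growth must depend on TbpA as well as on the spot. Before running the panel, confirm on those plates that a complete tbpA deletion fails while wild type grows strongly. I am fairly confident in this choice.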